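Living material keeps a record of how it has been held, and a standard test does not wipe that record clean. Consider slices cut from mature brain organoids. Plated the same day, they grip coated glass and sprout. Left floating for several days, they can fail to stick, possibly because the cut surface heals. A convenient pause has become an experimental treatment.

**Exercise**

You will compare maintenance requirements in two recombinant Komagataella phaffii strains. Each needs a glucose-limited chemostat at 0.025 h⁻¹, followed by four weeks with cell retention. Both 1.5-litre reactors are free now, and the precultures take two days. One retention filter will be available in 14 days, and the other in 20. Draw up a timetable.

**Solution**

Staggered equipment invites us to park one culture until it is needed, and parked cells may not be the same cells afterwards. Starting both now would give chemostat phases of 12 and 18 days, making the second culture our floating slice. For this yeast, the longer phase can bring nearly twice the maintenance, with lower viability and biomass yield. We could wrongly blame the second strain's genotype.

Unlike the slice, however, the culture needs some waiting, because it must reach steady state. Its chemostat phase therefore needs both a minimum and a maximum, since further time there can change adaptation to near-zero growth. One volume change takes 40 hours, so seven take about 12 days. Begin the first preculture now and the second six days later, allowing extra for any batch phase. Confirm steady state and switch each after 12 days of continuous feeding. This is a working choice from limited evidence, with no known mechanism or optimum.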